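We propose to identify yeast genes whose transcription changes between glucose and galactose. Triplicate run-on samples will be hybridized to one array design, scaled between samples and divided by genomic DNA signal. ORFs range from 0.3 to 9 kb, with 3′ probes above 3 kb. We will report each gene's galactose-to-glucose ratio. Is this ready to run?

Review: The wide range of gene sizes made me pause, since any score that depends on size can flatter one end of a list. Yeast run-on arrays have such a dependence. Normalized signal drops with ORF length faster than Pol II ChIP signal does, so short genes rank too high. Comparing rates between genes therefore calls for subtracting the gap between the two assays' length curves within each probe design.

To mislead, however, the bias must differ between the things compared. Here every gene is compared with itself, at the same length and on the same probe. A short gene may well read high in both sugars, but a constant factor cancels in the ratio.

I recommend proceeding as written. Calculate the fold changes from the normalized replicates, with no length correction.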